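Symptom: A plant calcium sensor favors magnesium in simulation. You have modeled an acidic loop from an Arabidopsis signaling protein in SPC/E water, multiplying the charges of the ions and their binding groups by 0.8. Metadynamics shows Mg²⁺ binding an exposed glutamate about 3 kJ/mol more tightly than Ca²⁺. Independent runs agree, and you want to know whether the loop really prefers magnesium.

The usual response is to sample longer, but sampling cannot repair biased parameters. Ca²⁺ appears to retain more charge than Mg²⁺ beside oxygen, so a shared factor of 0.8 can underbind it enough to explain your entire gap.

Calibrate each ion separately against acetate:

1. Start at 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Scale acetate to match, and keep the box neutral.
2. Run well-tempered metadynamics on the ion–carboxyl carbon distance and the ion's water coordination number.
3. Calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Pb and Pu are reweighted bound and unbound populations, Vu is the accessible unbound volume, and each γ is an activity coefficient.
4. Adjust any factor that misses the experimental range, which is −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 for Ca²⁺.

Rerun the loop with these parameters, accepting a preference only if it clearly exceeds acetate's. The 0.85 value has not been validated against protein affinities, and differences of 1–2 kJ/mol remain unresolved.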